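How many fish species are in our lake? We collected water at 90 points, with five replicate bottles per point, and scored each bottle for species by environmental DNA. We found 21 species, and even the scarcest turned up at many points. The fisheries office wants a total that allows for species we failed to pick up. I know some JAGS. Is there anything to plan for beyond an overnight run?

Yes, plan for the total to mix badly precisely because your sampling looks so complete.

Use a multispecies occupancy model augmented with all-zero species, where richness N is the sum of binary inclusion indicators. Put Beta(0.001, 1) on inclusion and normals with standard deviation 2.25 on the logit-scale community means.

After a pilot run, average [1 − ψ(1 − (1 − p)^5)]^90 over the fitted distributions of occupancy ψ and detection p. This estimates the fraction of species missed.

When it is almost zero, the indicators may barely move in JAGS, and R-hat for N can be anywhere from above 1.5 to infinity. Another night of computing may not help. Check the hyperparameters on their own, start chains with different numbers of included species, and look at each trace of N. Tell the office about any lasting sticking, because a flat line at 21 does not demonstrate certainty.

Sparse surveys usually escape this trouble, but once more than about 15–20% of species are missed, their estimates are broad and often too high. In either case, fish that your primers barely amplify cannot be ruled out.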